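Two heat-stability curves for the enzyme RIPK3 overlap, whether or not cells receive its inhibitor GSK′872. Yet the drug binds the purified enzyme. For unknown reasons, it doesn't produce the shift by which the cellular test recognises binding.

Similarly, T cells able to kill a tumour can fail a screen that measures their multiplication, possibly because the tumour gives too little stimulation for division. Both tests demand something beyond the activity sought.

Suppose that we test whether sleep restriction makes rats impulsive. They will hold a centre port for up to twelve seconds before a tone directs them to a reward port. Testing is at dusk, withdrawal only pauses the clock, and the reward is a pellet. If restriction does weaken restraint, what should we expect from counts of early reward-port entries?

This count has a further demand too, and will omit real events that don't meet it.

| Activity sought | Further demand | Overlooked case |
|---|---|---|
| Binding | Changed stability | Binder without a shift |
| Killing | Division | Killer that doesn't multiply |
| Starting early | Finishing the trip | Rat that turns back |

Entries might therefore rise only slightly, making sleep loss seem harmless. For this treatment that is a suspicion, which scoring the cancelled trips will test.

Treat each pre-cue withdrawal and quick return as an incomplete premature response, and give these equal standing with completed entries. They typically occur two to seven times as often. Report both per trial, and examine long holds separately, using a preset boundary such as four seconds.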